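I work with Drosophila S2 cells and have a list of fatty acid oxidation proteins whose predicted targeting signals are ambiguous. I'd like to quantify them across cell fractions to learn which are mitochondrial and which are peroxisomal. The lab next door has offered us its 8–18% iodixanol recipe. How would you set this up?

Try stepped pelleting first. That gradient sorts by density and may barely part these organelles, whereas pelleting can distinguish them, probably by size. After gentle lysis, take nine pellets at increasing force through 120,000 × g, save the supernatant, and match normalised profiles to markers. Watch for peroxisomes resembling endoplasmic reticulum, reticulum resembling plasma membrane, and lysosomes resembling mitochondria. This advice derives from one human line and reports conflict, so blot fly markers across both preparations. In mouse liver, pelleting followed by denser iodixanol succeeds, with peroxisomes settling below mitochondria.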